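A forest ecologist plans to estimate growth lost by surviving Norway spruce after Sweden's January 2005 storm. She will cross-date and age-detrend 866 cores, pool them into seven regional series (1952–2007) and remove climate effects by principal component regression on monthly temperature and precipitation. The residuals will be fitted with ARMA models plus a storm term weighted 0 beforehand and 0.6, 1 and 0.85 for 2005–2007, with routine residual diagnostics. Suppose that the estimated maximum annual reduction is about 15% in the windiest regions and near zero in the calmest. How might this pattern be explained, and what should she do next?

I read the storm term as ring width missing after 2004 that age and weather do not explain. Wind could cause that by breaking fine roots, stripping crowns and diverting carbon into root repair and anchorage. Without a storm effect, I would expect regional coefficients scattered around zero, unrelated to exposure.

Could the assumed weights create the pattern? If the true losses were 9%, 15% and 13%, flat weights would give about 12%. If losses were actually 15% throughout, her weights would give a peak near 18%. Plausible alternatives therefore shift the size by a few points. They cannot readily manufacture a regional gradient, since every region gets the same weights, and a badly wrong shape should appear in the residuals.

Could something else narrow the rings? Drought or insects would need to coincide with both the storm's timing and its geography. The climate regression and calm regions make ordinary weather an unlikely explanation, while bark beetles following windthrow could contribute locally as an indirect storm effect. Release from fallen neighbours would tend to hide losses.

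My likeliest reading is a real, exposure-dependent growth reduction in survivors, peaking around 15%, through root and crown damage and reallocation of growth. She should next regress the regional estimates against gust speed or windthrown fraction, carrying their uncertainties, and scale the losses to timber volume using inventory data. Root and crown inspections, with cores from several stem heights, would test the mechanism, and later rings would show recovery.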